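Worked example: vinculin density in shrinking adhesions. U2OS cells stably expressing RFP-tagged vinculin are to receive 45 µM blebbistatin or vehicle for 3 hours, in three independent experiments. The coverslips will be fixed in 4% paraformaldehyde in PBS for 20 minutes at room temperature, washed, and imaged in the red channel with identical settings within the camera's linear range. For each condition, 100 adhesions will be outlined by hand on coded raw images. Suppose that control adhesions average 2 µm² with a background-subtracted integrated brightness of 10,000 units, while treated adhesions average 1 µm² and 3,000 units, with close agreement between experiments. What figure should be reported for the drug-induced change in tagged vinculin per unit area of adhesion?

I need brightness per unit area, because integrated brightness falls whenever an adhesion shrinks, even if its packing stays the same. Controls give 10,000 units over 2 µm², or 5,000 units per µm². Treated adhesions give 3,000 units over 1 µm², or 3,000 units per µm². Before I interpret that difference as protein, I want to check whether the measurement treats both groups alike.

Could the drug itself affect the signal? Blebbistatin is fluorescent and sensitive to blue light, which makes it troublesome in live imaging with GFP. Here, though, the cells are fixed and washed, the RFP is excited at wavelengths where the drug absorbs very little, and background is subtracted. Any fluorescence lost to fixation should be a similar fraction in both groups and cancel in the ratio. I see no plausible route to a difference of this size.

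I also wonder about optical blur, since smaller objects lose a greater share of their light beyond the outline. To explain the whole result, the treated outlines would have to capture only 60% as large a share as the control outlines. With a typical high-aperture objective resolving roughly 0.3 µm, adhesions of 1 and 2 µm² are both reasonably resolved, and halving the area at a similar shape narrows them by only about 30%. My rough estimate is a relative bias of 5 to 10%, which could slightly exaggerate the decline but would not create it.

I would therefore report a decrease of about 40% in tagged vinculin per unit adhesion area, from 5,000 to 3,000 units per µm², or 0.60 times the control value. The 70% fall in total signal per adhesion is a separate figure, which combines this lower density with the halving of area.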